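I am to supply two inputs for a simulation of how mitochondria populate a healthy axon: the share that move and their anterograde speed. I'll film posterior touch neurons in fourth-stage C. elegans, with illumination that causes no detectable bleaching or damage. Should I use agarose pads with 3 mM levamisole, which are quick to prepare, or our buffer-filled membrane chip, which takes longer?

Light damage is the obvious fear, but the illumination is already gentle enough. What bothers me is calling a number physiological when obtaining it involves a drug. Compounds chosen for one convenient action often have others, and the cells needn't look ill. I remember that bafilomycin, which halts cellular recycling so that its rate can be measured, also boosts a signal that initiates recycling, probably through oxidants.

On pads, levamisole would be that convenient compound, and its effects would be written into both inputs. The simulated axon would have too many travellers, each going too slowly.

Those directions are particular to this preparation: 3 mM levamisole roughly doubles the moving share, even within a membrane device, yet reduces anterograde speed by about a quarter. No single correction factor could repair both. I'll take the chip, with no drug, and film about fifteen stage-matched larvae, fixing pressure, axonal region and movie length. I'll calculate the two inputs separately for each animal, and won't top up the sample with levamisole movies.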